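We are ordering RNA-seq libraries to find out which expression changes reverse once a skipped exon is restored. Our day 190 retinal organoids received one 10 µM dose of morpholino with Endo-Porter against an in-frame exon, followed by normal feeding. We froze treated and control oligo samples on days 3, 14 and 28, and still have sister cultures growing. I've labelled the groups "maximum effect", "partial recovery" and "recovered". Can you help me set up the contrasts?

Hold the order, because your labels may be backwards. After a single dose in mature retinal organoids, skipping can be slight in the first days and climb to around a third by day 28. Feeding removes oligo from the medium, but what has entered the tissue may persist. Your "recovered" group could be the most affected.

First, run RT-PCR on every harvest and compute 100 × skipped / (skipped + full-length). Verify it by qPCR for exon-containing and total transcript. The slow buildup is only thinly documented, so this check matters for your exon.

Next, relabel the samples by day and measured skipping. Contrast each with its same-day control, since exon inclusion shifts with age. If skipping rises throughout, make day 28 your main effect contrast.

In that case you have neither a known peak nor a recovery sample. Keep harvesting treated sister cultures, and test reversal only once skipping has actually fallen.

For a stronger perturbation, repeat with four weekly 10 µM doses, which may exceed half skipped. Going to 25 µM or more risks filling your gene list with toxicity responses.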